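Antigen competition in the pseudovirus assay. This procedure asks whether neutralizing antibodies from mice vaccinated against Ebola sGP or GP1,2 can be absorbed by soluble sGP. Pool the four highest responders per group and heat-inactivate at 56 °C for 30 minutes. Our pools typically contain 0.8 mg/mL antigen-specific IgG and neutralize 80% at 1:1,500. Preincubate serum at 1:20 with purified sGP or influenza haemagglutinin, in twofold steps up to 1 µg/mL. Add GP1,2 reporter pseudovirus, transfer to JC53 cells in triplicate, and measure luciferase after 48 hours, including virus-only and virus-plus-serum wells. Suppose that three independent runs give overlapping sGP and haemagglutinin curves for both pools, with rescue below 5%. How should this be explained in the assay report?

Consider what a neutralizing antibody encounters in this tube. It comes through 56 °C essentially intact, as IgG normally does, and is diluted 1:20. It now sits among 40 µg/mL of antigen-specific IgG, roughly 270 nM, or 530 nM binding sites. Then sGP arrives. At the top dose of 1 µg/mL, taking roughly 50 to 55 kDa per subunit, there is only about 20 nM. Even if binding is tight and each subunit accommodates two or three antibodies, most antibodies finish the preincubation without a partner. Waiting longer cannot help, because the sGP is already occupied.

When pseudovirus is added, our antibody is still free to bind it, and stays bound during transfer to the cells. The serum is 75 times more concentrated than the dilution that neutralizes 80%, so about 99% of its activity would have to be removed just to bring neutralization down to that level. The available sGP can occupy roughly 4 to 10% of the sites. Further dilution on adding virus narrows the neutralizing surplus somewhat, but leaves the ratio of sGP to antibody unchanged.

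Could the neutralizing antibodies be a small subset that captures sGP preferentially? They would need to outcompete nearly all the other sGP binders and be almost completely absorbed, which is implausible, especially in the sGP-vaccinated pool. That pool is the warning sign, since its antibodies were raised against sGP and should be absorbable.

I would report the result as uninformative about cross-reactivity: no rescue was detected because antibody was in large excess over competitor and neutralization was saturated. Overlapping curves are expected whether or not the antibodies bind sGP. Repeat near 1:1,500, where specific IgG is about 0.5 µg/mL (7 nM sites), and titrate sGP to roughly 20 to 50 µg/mL with matched haemagglutinin. Rescue of the sGP-vaccinated pool would then make a lack of rescue in the GP1,2 pool interpretable.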